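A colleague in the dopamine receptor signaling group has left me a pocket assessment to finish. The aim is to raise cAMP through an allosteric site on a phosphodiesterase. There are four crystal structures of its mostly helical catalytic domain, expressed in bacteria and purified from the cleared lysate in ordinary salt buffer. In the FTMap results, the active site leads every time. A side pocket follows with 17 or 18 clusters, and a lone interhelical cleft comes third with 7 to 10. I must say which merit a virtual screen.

A cleft between helices with a modest count and a high rank makes me pause. Inside a GPCR, I would keep it, because allosteric pockets in those membrane receptors often miss the 16-cluster mark while still binding potent compounds. But the dopamine receptor is only upstream biology here. These coordinates belong to an enzyme domain that dissolves in plain buffer. The standard was built on soluble proteins like this one, so I'll use it as it stands.

I'll begin by checking my colleague's inputs. Each should contain one catalytic domain, with inhibitors and waters removed and no missing side chains around the pockets of interest. If any file needs repair, I'll map it again.

Next I'll align the four structures and match up their hot spots, so that I know I am comparing the same pocket throughout. Laying a bound inhibitor over the maps will show where the active site ends and whether the side pocket is really distinct from it. I'll also check that the side pocket wasn't created by truncating the protein.

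Then I'll read off the main hot spot for each pocket and ask whether it holds 16 or more clusters. The side pocket does so in all four structures. The cleft reaches only 10 in its most favorable conformation and has nothing beside it. Its third place just means that the remaining sites are weaker still.

After that I'll look at whether the side pocket has enough space, and enough secondary hot spots within reach, for a drug-sized compound. Those features will define the docking region.

Unless the checks change the picture, I'll recommend screening the side pocket alone and list the cleft as unlikely to support high affinity. Any hits will need a binding measurement and an enzyme assay, since a good binding site does not necessarily control catalysis.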